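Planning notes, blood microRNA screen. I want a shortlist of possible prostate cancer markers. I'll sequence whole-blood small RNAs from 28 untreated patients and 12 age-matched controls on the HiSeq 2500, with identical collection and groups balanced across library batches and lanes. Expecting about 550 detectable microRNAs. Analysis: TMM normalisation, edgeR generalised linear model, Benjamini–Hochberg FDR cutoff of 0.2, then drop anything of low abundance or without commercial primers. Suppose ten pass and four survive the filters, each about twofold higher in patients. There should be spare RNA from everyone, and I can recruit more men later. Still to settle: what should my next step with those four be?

Next step: measure all four by RT-qPCR in the spare RNA, then test those that hold up in newly recruited men.

An FDR of 0.2 is lenient, but it suits a shortlist. Roughly two of the ten hits could be false, and that proportion need not carry over exactly to the filtered four. A false lead costs only one extra assay, so there is no reason to tighten the cutoff.

The spare RNA will show whether a second method reproduces the differences. Twofold is about one cycle, which is measurable with triplicate wells. I'll run the samples blinded, mix groups across plates and normalise to two or three microRNAs that were stable in the sequencing.

Only new men can show that the differences generalise, since chance differences among the original 40 will reappear in the same RNA. I'll fix the assays and analysis beforehand, size the cohort for somewhat less than twofold because selected hits tend to shrink, and include men with benign prostatic enlargement. Until then, the four remain candidates.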